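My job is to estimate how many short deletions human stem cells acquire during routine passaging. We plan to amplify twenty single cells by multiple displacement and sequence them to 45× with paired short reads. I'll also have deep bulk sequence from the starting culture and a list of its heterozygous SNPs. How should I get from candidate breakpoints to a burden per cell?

Most people would worry about counting inherited deletions as new, but the bulk lets me remove those. I'm less comfortable with the filter I'd instinctively write against amplification chimeras, which says that a deleted haplotype must show no reference reads at all. That describes an ideal specimen. Used as an entrance requirement, such a description silently removes real but untidy cases. In metabolite mass spectrometry, a default intensity filter can keep the strong ions while erasing the faint companions needed to assign their masses.

My untidy cases will be true deletions with a mismapped or mis-clipped read that looks intact. Perfect linkage would cost about 30% of them, and I'd report a culture more stable than it is.

So I'll ask for two or more supporting reads, tolerate one dissenting read on their haplotype, and accept no deletion reads on the other. Extra artifacts will get through. For each cell I'll therefore calculate T(c), the candidates with c supporting reads divided by the positions with c phaseable reads, and fit T(c) = k1 + k2·exp(−k3(c−2)). The decaying term estimates errors, and my cutoff will be the lowest at which it accounts for under a tenth of the summed rate from there upward. I'll drop cells showing no decay, and scale k1 to the genome for the burden.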